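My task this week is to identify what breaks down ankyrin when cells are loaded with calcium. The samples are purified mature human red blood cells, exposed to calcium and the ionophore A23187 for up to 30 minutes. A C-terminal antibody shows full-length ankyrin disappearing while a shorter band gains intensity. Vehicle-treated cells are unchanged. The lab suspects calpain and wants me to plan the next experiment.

The usual approach is to assume cleavage and try protease inhibitors, which can mislead when stressed cells transcribe a shorter protein while separately losing the long one, as with FRNK and focal adhesion kinase. Mature red cells have neither nuclei nor ribosomes, however, so this band must come from existing protein.

I will proceed normally, pretreating with a cell-permeable calpain inhibitor, excess EGTA or vehicle before adding ionophore. If both treatments preserve ankyrin and suppress the shorter band, I will check whether purified calpain produces a matching fragment from red cell membranes.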